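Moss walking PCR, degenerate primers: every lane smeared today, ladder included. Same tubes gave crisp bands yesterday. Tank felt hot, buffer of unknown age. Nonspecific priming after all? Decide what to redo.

I only need to redo the gel. Nonspecific priming can't smear a ladder, and these tubes were fine yesterday. The heat points to exhausted or wrongly diluted buffer, or too much voltage.

1. I'll rinse the tank and make fresh 1× buffer, using the same batch for a new gel.
2. I'll run about 5 µl of two reactions at 5 V per cm between electrodes, beside today's ladder and a fresh aliquot.
3. If those are crisp, I'll run the rest and cut out bands for sequencing.

If the tank heats again, I'll check the buffer stock and power supply. If only the fresh ladder is sharp, I'll suspect nuclease in the loading dye and replace it, repeating the PCR only if the products have degraded.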